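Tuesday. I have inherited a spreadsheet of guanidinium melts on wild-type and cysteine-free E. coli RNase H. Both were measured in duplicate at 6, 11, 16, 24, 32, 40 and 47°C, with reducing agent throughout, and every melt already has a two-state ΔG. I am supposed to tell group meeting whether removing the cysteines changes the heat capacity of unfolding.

If I fit everything, I could manufacture a difference. Wild-type apparent ΔG stops falling below 15°C, an effect that requires one cysteine and survives reducing agent. Those points would drag its ΔCp down, however normal the variant looks.

So I'll fit each Gibbs-Helmholtz curve from 16°C upward, then predict 6 and 11°C. Where cold values deviate systematically beyond replicate and prediction error, I'll exclude them and say so. Where they agree, I'll keep them. Before comparing proteins, I also want to see wild-type ΔCp rise and settle as I remove the coldest temperatures.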